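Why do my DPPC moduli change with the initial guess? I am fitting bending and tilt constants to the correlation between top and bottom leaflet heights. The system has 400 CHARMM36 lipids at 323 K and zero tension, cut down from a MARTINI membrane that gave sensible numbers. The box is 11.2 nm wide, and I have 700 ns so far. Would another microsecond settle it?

No, you need a wider box. CHARMM36 DPPC leaflets decouple at qd ≈ 0.82 nm⁻¹, versus MARTINI's 1.1. Only wavevectors below 0.9qd belong in the fit, leaving you one magnitude, 2π/L = 0.56 nm⁻¹.

Rebuild with about 1,800 lipids. Using the leaflets' Fourier height amplitudes, fit L²q⁴Re⟨h₊h₋*⟩/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], letting both moduli and qd vary. That size is only lightly tested, so confirm that your fitted cutoff retains at least four distinct magnitudes. For 5% precision in κ, expect to run the larger system beyond 700 ns.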